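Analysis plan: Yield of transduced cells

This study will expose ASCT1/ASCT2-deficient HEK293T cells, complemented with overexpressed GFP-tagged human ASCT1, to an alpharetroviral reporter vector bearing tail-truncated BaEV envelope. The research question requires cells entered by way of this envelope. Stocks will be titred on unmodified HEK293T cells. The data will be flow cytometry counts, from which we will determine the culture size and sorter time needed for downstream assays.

Reporter-positive counts arise from receptor-mediated entry plus background. In unmodified cells, entry is mainly through ASCT2. Our target depends on human ASCT1, which is hundreds of times less efficient in this system, so nominal MOI will not be used to predict yield.

A pilot will apply one stock at MOI 0.1, 1 and 3 to target, unmodified and double-knockout cells, with mock and VSV-G controls. We will acquire at least 100,000 cells per sample on day 3 and compare unsaturated titres. Low VSV-G delivery will prompt investigation of cell health or a general block.

We will also spinoculate at MOI 3, at 1,200×g and 23 °C for 2 hours, subtracting the raised background measured in identically treated double knockouts. Sort input will equal cells required divided by the product of corrected fraction and recovery.

This approach is not sure to deliver enough cells. Spinoculation gives a several-fold gain but leaves most of the gap, and enlarging the sort is an unproven remedy. We will proceed only if the calculated input fits the available vector and sorter time.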